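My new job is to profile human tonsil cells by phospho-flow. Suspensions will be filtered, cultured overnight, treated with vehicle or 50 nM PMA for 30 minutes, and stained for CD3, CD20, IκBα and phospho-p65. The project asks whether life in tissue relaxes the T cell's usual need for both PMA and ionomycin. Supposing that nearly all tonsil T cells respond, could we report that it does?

That claim rests on a baseline that we would be assuming, and the assumption comes from a different readout. A requirement established for a cell's eventual behavior need not hold at each step along the way, because the inputs may feed separate branches that meet only later. Anyone who watches one branch can then seem to discover the loss of a requirement that it never had.

The familiar need for ionomycin concerns outputs such as cytokines. I will be watching early NF-κB signaling, which protein kinase C probably drives through IκB kinase. I would be setting the baseline far too low, and crediting the tonsil with something that ordinary circulating cells do.

Among human blood mononuclear cells, 50 nM PMA alone for 30 minutes already activates NF-κB in essentially all T and B cells, although monocytes show no robust shift. A uniform tonsil response would show only that these cells resemble blood in this respect. Blood responses may vary between donors, and tonsil needs its own test, so I will run them side by side with identical overnight culture and separate vehicle controls. I will look for IκBα loss together with phospho-p65 gain, and titrate PMA downward to seek any difference in sensitivity. At 50 nM, I expect the whole blood T cell population to move.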